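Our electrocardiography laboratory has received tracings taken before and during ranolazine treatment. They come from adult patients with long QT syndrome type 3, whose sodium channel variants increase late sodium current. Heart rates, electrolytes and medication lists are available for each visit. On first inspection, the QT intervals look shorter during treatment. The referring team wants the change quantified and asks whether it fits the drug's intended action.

Excess late sodium current delays repolarization in these patients, and ranolazine is known to shorten their corrected QT interval (QTc). The drug does prolong action potentials in mouse ventricular myocytes at 30 µM, presumably through additional targets. These tracings are human, however, and the repolarizing currents differ, so follow the standard procedure.

1. Measure QT and the preceding RR interval over several beats in the same lead at each visit, because lead choice and beat variation affect the result.
2. Apply one correction throughout, such as QTc = QT divided by the cube root of RR in seconds, because a change in heart rate alone alters QT.
3. Subtract each patient's baseline QTc from the treatment value, so that each person serves as their own control.
4. Review electrolytes and other medicines, because either can shift QTc between visits.
5. Report the mean change with its confidence interval to show its precision. If shortening is confirmed, describe it as consistent with the intended inhibition of late sodium current.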